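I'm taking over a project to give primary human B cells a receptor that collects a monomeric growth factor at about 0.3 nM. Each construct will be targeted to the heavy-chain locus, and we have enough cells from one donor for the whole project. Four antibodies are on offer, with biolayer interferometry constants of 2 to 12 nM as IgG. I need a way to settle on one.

Donor variation is what everyone will ask about, but a single donor removes it from this comparison. I'm more interested in the gap between what was assayed and what we'll build. A narrow lead earned under one set of conditions may belong partly to those conditions, and vanish with them.

For us, the lead was earned by secreted antibody on a sensor, and has to hold for a receptor in a membrane. I know that soluble SPR affinities can put mouse anti-insulin receptors in the wrong order, even with monomeric antigen and equal surface expression. With so little evidence and no explanation, I can't say that our growth factor or instrument will behave likewise. But the 12 nM clone might be our best collector, and I'd never learn that by discarding it.

I'll therefore base the decision on membrane-expressed receptors. I'll make all four and an irrelevant control, identify the edited cells, and use a Fab stain to compare a narrow slice of receptor density. Then I'll titrate singly biotinylated factor from 0.1 nM until binding plateaus, and run an unlabeled chase to measure koff. Occupancy at 0.3 nM will decide, supported by half-life, and if the sensor disagrees I'll go with the cells.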